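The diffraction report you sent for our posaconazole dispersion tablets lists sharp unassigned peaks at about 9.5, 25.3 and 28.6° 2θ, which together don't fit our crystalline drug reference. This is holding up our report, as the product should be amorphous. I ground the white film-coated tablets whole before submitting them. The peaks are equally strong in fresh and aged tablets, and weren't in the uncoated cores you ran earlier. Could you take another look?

Those peaks almost certainly come from the film coat. Assuming copper radiation, 25.3° matches the strongest reflection of anatase titanium dioxide, the usual white pigment, while 9.5° and 28.6° match talc. Grinding the tablets whole would have mixed both into the sample, which also explains why the peaks are absent from the cores and unchanged by ageing.

Please check that the coating specification lists both ingredients. For direct confirmation, send some coating powder or peeled film, plus an aged tablet with the coat removed. Shave it off dry with a scalpel, since water or solvent could crystallise the drug. The peaks should appear in the coat and disappear, or nearly so, from the core. If they persist at similar strength, the next step is to run the individual excipients.

Once the composition is confirmed, your report could say: "No crystalline posaconazole was detected by PXRD. Reflections at 9.5, 25.3 and 28.6° 2θ are consistent with talc and anatase titanium dioxide in the film coat." Include the detection limit if one has been established.

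For future stability samples, remove the coat before gentle grinding, or submit a coated placebo for comparison.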